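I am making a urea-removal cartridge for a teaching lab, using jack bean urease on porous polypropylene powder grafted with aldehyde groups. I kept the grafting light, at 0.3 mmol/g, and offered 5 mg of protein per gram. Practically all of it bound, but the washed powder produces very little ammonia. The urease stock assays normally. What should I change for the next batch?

Graft more heavily, aiming for roughly 1.5 mmol/g. Exposed polypropylene is probably hurting your urease more than additional linkages would. Alongside that batch, quench some powder with sodium borohydride before offering enzyme. If it still binds plenty, noncovalent adsorption is at work, and a hydrophilic layer such as polyethyleneimine is your next move should activity stay low. Keep loading and contact time unchanged, and compare ammonia production per gram of washed powder with your original. That check matters because the approach comes from lignin and may not carry over to your plastic.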